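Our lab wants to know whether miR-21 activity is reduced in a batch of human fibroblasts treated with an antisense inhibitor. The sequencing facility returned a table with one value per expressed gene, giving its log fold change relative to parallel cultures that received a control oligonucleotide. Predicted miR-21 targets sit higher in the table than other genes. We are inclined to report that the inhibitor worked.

Every mRNA's level reflects both its own properties and any repression acting on it. On a log scale, expression equals baseline minus repression. Comparing different genes within one profile leaves their baselines in the result. There, raised targets do not mark a miRNA as scarcer than unshifted targets do, and the rise may reflect their typically long, GC-poor 3′UTRs.

Your table, however, compares each gene with itself under two conditions. Subtracting control from treated expression cancels the shared baseline:

Log fold change ≈ repression in controls − repression after treatment.

A positive shift is therefore just what lost repression predicts, and the usual reading applies.

Take the expressed, conserved targets of the miR-21 seed family. Compare their log fold changes with those of other expressed predicted targets, using a one-sided Wilcoxon rank sum test for an increase. Check that random sets of equal size and unrelated families do not rise similarly. If the shift is clear and selective, report it as evidence that the inhibitor relieved repression by miR-21.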